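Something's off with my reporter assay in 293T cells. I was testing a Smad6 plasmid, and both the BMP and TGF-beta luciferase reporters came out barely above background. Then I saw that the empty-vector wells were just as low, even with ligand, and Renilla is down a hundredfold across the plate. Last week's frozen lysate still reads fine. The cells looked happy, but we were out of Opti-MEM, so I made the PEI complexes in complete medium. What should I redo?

Redo the transfection, making the complexes in serum-free medium. Serum interferes with PEI and DNA complex formation, which would explain why Renilla fell along with both reporters, and your old lysate shows that the reagents and luminometer work. Plain DMEM or 150 mM NaCl will do in place of Opti-MEM.

1. Seed fresh cells to be 60 to 70% confluent at transfection.
2. For each well of a 24-well plate, mix 500 ng total DNA with 1.5 µg PEI (or your usual ratio) in 50 µl plain DMEM. Leave for 15 minutes and add dropwise. Serum in the wells is fine once the complexes have formed.
3. Include a GFP well and check it the next morning. Expect at least half the cells to be green before you spend any ligand.
4. Switch to low serum for a few hours, stimulate overnight with your usual doses, and read. Confirm that Renilla has recovered and the empty-vector wells respond before interpreting Smad6.

If GFP is still poor, try a fresh PEI aliquot, then check the DNA concentration and integrity, or borrow a lipid reagent.

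The failed plate tells you nothing about Smad6. On the repeat, try 10, 50 and 200 ng, topped up with empty vector, since its preference for BMP over TGF-beta is clearest at low doses.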